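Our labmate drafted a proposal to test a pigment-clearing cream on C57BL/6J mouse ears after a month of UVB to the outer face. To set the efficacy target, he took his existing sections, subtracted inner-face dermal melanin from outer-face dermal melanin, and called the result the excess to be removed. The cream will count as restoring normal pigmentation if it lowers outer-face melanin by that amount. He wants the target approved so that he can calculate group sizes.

The target should be recalculated first, because it could be about twice the real excess. After repeated one-sided UVB in these mice, inner-face dermal melanin can sink below normal while the two faces together hold roughly the usual amount.

Suppose both faces start at B, and the outer gains d while the inner loses d. Their gap is then 2d. A cream that removed exactly d would normalize the outer face yet score only 50%. Group sizes chosen to detect 2d would also be too small for d.

He needs matched sham-irradiated mice, stained and thresholded with the irradiated ones. Using each animal's mean dermal melanin area per millimeter of ear, he should define the excess as the irradiated outer-face mean minus the sham outer-face mean, and base his power calculation on that. He should also compare the inner face and the two-face sum with shams. This checks a pattern so far known from a single laboratory. If the sum has not risen, the proposal should not claim a net dermal surplus, and restoration should require both faces to approach sham levels.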